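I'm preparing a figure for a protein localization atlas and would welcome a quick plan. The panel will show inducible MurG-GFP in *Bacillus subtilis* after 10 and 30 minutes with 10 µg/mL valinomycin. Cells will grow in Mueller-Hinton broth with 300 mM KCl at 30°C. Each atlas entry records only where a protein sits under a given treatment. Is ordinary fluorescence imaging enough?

Most people would simply photograph treated and untreated cells and describe the difference, and that is the right approach here. MurG pictures become misleading when large foci are used to identify a drug as a wall inhibitor, because valinomycin and lipid II binders both produce them. Your entry records only the enzyme's position, which the pictures show directly.

Grow the culture to an OD600 of 0.3 and split it. Add valinomycin to one half and the same volume of solvent to the other, keeping the KCl in both so that a salt effect is not attributed to the drug. Image both halves at each time with identical induction and exposure, and choose intact cells from several fields.

Record large foci, small foci and cytosolic signal separately. You can expect large foci alongside small ones, with the small ones becoming scarcer as treatment goes on, so show both times.

Go ahead with MurG imaging alone, and caption the panel with the distribution you see, the dose and the medium.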